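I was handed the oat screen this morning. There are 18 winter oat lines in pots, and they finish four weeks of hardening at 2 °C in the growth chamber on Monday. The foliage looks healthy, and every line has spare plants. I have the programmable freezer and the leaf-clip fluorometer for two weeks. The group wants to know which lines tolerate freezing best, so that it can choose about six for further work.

My first question is whether plants straight from a chamber can answer this. With winter wheat or triticale, I would doubt it. Freshly hardened leaves of those crops say little about survival, possibly because their thylakoids need natural freezing before they reflect the whole plant. I would want undamaged field leaves in late winter, and I would check that trapping, electron transport and reaction-center density all fell as dissipation rose.

But these are oats. They are much less hardy, and chamber hardening followed by Fv/Fm is a reasonable screen for them. I have no reason to wait for a winter outdoors, so I will follow the ordinary routine.

1. I will try a few freezing temperatures on spare leaves and pick one that causes intermediate injury. A treatment that kills everything cannot separate the lines.
2. I will cut about ten sound leaves of similar age per line, drawing from different pots, and bag them with ice so that they freeze consistently. A few extra leaves will stay unfrozen as controls.
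3. I will cool the bags in darkness from 0 °C to the chosen temperature at 1.5 °C per hour, hold them there for four hours, and bring them up to 2 °C equally slowly.
4. After 30 minutes in the dark at room temperature, I will read Fo, apply a saturating pulse for Fm, and calculate Fv/Fm = (Fm − Fo)/Fm.
5. I will average by line and rank from highest to lowest, since higher values mean less injury. The controls will show whether any line was already stressed.
6. I will send the group the top six with their standard errors, flagging any near ties.

A leaf reading is still a proxy, so the spare plants can go through freezing and regrowth to confirm the final choices. I will start on Monday.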